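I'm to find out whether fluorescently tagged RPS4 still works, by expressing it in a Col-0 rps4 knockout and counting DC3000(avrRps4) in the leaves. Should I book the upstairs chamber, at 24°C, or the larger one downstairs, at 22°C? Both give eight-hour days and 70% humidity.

My test assumes that removing one part removes the outcome. Wherever something else delivers that outcome, the part seems unneeded. On cultured endothelial cells, two proteases clip annexin A2 to nearly the same size, so blocking either still leaves a clipped band.

My equivalent of that band is a low bacterial count. Col-0 has backup resistance, partly through SNC1, so I could approve a dead fusion protein.

It happens that this backup is sensitive to warmth: the knockout can resist like wild type at 22°C yet be fully susceptible at 24°C. I'll grow and infect upstairs. Labs' results are mixed, so I'll first check wild type and the untransformed knockout against empty-vector bacteria. Only wild type should be protected. If both are, I'll retest slightly warmer before judging the tag.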